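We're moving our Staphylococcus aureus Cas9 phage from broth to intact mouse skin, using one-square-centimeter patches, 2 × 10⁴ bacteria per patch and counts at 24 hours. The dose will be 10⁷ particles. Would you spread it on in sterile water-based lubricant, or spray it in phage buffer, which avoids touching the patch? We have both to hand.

Think about how long each vehicle lasts compared with how long the treatment takes. Delivered DNA is harmless until a cell has turned it into product, and cells that dry out in the meantime probably stall.

Your bacteria need hours to make Cas9 and die of it. A spray gives them roughly 15 wet minutes, which may be enough for adsorption and still leave you with a false negative.

I'd spread it, provided that your lubricant is a hydrogel free of antimicrobials such as chlorhexidine. Even at your 500 particles per cell, plain liquid can do no better than a control, while gel gives killing. The evidence is limited, and some of the benefit may come from retention.

Check that phage and strain survive in the product, then mix 10 µL at 10⁹ particles/mL into about 40 µL. Treat non-targeting phage identically. Cover the entire patch, and keep the layer moist for as long as killing takes in your broth assay.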